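How can algae look healthy to a fluorometer while doing no measurable photosynthesis? According to my reading, the usual dark-adapted ratio reports the potential efficiency of whatever photosystem II still fluoresces. After long darkness it can stay high with no detectable electron transport under light. Apparatus in apparently good order, then, need not be accomplishing anything.

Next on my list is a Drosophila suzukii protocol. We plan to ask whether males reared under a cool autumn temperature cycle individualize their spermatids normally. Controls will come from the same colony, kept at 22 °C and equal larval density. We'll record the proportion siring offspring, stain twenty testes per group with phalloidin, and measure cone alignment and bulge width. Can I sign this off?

This too inspects the apparatus and assumes the result, which favours a clean bill of health. Cone alignment is my fluorescence ratio, and wrapping and stripping each spermatid is my electron transport. The match isn't exact, since offspring would prove some real output. But good and bad cysts can share a testis, so I need the outcome cyst by cyst, or I might call the cold harmless when it spoils many.

I won't sign yet. A D. melanogaster mutant can be fertile, with coordinated cones and large bulges, while about half its cysts fail entirely. Extending that to another species under cold stress is conjecture, which electron microscopy should resolve. I'll add cross-sections from several males per group. Because cold slows development and immature cysts normally share cytoplasm, I'll stage by position and mitochondrial differentiation, checking those criteria in controls. Each mature cyst will get one score for enclosure and another for cytoplasm clearance, and I'll write "normal" only if both stay within a margin fixed before sectioning.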